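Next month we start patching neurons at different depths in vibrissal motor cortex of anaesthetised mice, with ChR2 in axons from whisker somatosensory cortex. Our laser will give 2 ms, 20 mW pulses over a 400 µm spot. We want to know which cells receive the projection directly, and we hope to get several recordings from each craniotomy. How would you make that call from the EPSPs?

Calibrate an onset cutoff for this area against survival in tetrodotoxin (TTX). Under your conditions, some cells keep their EPSP in TTX and others lose it, and those that keep it respond sooner. The lost responses are most likely passed on by local neurons, so simply seeing an EPSP won't settle the question.

For every cell, measure the delay from the start of the pulse to 10% of peak. During the final recording in each calibration mouse, apply 1 mM TTX topically, check that current injection no longer evokes spikes, and repeat the pulses. Call the cell connected if its EPSP remains.

You may not need 4-aminopyridine as you would in slices. To decide, include 100 µM with the TTX for several cells whose EPSPs disappeared. Leave it out if none reappear, and calibrate with both compounds if any do.

Place the cutoff between the two groups' baseline delays. Responses here are faster than in anterior lateral motor cortex, so its 5 ms value could admit relayed input. Should the groups overlap, continue testing with drugs. Otherwise, keep the laser settings fixed and assign inferred connections at each depth by onset.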